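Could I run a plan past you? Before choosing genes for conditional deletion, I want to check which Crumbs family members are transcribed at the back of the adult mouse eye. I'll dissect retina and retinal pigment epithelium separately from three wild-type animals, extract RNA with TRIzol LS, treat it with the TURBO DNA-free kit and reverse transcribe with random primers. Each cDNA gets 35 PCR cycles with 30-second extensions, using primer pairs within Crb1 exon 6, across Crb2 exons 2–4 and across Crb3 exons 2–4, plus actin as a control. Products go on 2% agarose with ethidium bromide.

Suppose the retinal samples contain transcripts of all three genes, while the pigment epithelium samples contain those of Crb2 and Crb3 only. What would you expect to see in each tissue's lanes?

Your Crb1 pair deserves the closest look, because both primers sit within one exon. Genomic DNA would give exactly the same product as cDNA, so it could produce a false Crb1 band in the pigment epithelium. The Crb2 and Crb3 pairs span introns, so their genomic products would be larger or would fail to amplify in 30 seconds.

For that false band to be clear after 35 cycles, you would need roughly tens to hundreds of intact genomic copies per reaction. TRIzol separates most DNA from the RNA, and TURBO DNase then digests nearly all the remainder. With these small tissue samples, the enzyme is unlikely to be overloaded, so a convincing genomic band is improbable. Stray DNA in the reagents is also possible, but nothing in your plan makes it likely, and it would tend to appear across all reactions sharing that mix. A reaction without reverse transcriptase and a water blank would distinguish these sources if a faint band appeared.

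Melanin from pigmented epithelium can also accompany RNA and inhibit the enzymes. It would have to suppress amplification heavily to erase bands at 35 cycles, and that would affect the other targets too. Successful actin, Crb2 and Crb3 reactions from the same cDNA would make inhibition a poor explanation for an empty Crb1 lane.

I would expect retina from all three mice to give bands for Crb1, Crb2, Crb3 and actin at their predicted cDNA sizes. The pigment epithelium should give Crb2, Crb3 and actin bands, with no Crb1 band. Brightness may vary between primer pairs, but at this endpoint it won't tell you the genes' relative expression.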